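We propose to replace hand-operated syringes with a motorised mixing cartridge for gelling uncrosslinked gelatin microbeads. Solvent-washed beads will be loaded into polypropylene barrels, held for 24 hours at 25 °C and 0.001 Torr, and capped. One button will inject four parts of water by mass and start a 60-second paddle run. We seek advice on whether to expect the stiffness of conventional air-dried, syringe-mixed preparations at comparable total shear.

The proposal changes how the material is prepared while also fixing a very short time in which to process it. Particles that must absorb liquid before they can cohere are vulnerable to this combination. If their preparation delays absorption, the machine can deliver all its intended work while only the later part is useful.

The change in preparation is the evacuation of the barrels. In syringe mixing, porcine gelatin beads dried under high vacuum hydrate and stiffen more slowly than air-dried ones, although no heat is involved. They probably receive much of their shear before they can bond. The evidence comes from one gelatin and does not cover paddles, but I would suspect a softer gel from this cartridge. The team might then redesign a perfectly adequate mixer.

I recommend drying the beads before loading, in a thin layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and capping without evacuation. A 20 µL droplet should sink in within about a second. If vacuum drying is essential, compare three cartridges run immediately with three left for an hour after water injection, matching bead size and trapped air. If the pause restores stiffness, program that hour in before the paddle starts.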